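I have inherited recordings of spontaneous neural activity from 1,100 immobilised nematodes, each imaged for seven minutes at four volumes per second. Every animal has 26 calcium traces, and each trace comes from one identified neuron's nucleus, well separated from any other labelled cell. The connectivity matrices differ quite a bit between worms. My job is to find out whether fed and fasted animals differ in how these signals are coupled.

Do I need more nodes? In large fMRI cohorts, about 25 broad modes can each squeeze several distinct signals into one time course, probably creating false edges that vary between people. Stochastic PROFUMO at 100–150 modes helps by giving those signals their own modes.

But each of my traces belongs to a single cell, so I have not pooled separately active populations. Variation between worms is no reason to subdivide anything. I will keep all 26 traces, compute regularised partial correlations, apply atanh, and compare feeding groups with correction for multiple testing.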